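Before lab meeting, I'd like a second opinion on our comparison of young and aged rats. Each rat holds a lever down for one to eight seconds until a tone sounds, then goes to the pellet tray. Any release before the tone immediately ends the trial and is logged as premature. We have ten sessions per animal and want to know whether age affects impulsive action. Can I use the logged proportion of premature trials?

Yes, you can. Undercounting arises when an animal can break a hold and resume it while only early reward visits are scored, leaving its canceled responses out of the total. Your program logs every early release as premature, whether or not the rat continues to the tray, so those responses are already counted.

Divide premature trials by trials started for each rat, omitting any correction trials. Define short and long holds before comparing ages, then test age, hold length and their interaction, accounting for repeated measurements of each rat.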